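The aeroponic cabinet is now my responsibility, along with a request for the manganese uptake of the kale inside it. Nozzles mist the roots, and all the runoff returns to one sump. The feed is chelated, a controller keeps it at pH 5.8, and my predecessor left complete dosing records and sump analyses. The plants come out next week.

Those records only set a ceiling. In closed systems, the portion of depleted manganese missing from the crop runs from zero to more than half, despite chelation and good pH control. I don't know where this cabinet falls, so no standard correction is defensible.

At harvest I will dry, weigh and assay roots, stems, young leaves and mature leaves separately, then sum dry mass × manganese concentration. That total is my uptake. Any further depletion goes down as unexplained, with no assumption that the roots took it. Without assays, I can report only the ceiling.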